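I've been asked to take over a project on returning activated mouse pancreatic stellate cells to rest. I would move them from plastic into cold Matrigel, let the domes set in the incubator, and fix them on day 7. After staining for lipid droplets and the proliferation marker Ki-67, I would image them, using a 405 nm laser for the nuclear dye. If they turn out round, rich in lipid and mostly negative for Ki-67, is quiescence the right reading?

Matrigel sets by warming, with no photoinitiator in the mixture. That is what I look for whenever someone wants to interpret round stellate cells inside a gel.

Had this been gelatin methacryloyl cured with the initiator LAP and 405 nm light, I would be worried. Those two together kill mouse pancreatic stellate cells and stop survivors from dividing, which imitates rest. I would give the cells the antioxidant N-acetylcysteine before embedding them that way.

Here the only 405 nm light belongs to the microscope, and it reaches the cells after fixation. There is no curing reaction to protect them from, so I have no reason to add a pretreatment or test one.

I'll keep the Matrigel and tips cold, plate equal domes, and maintain cells from the same passage on plastic for comparison. Both sets will get the same staining, and I'll summarize by independent culture. If the embedded cells are rounder, hold more lipid and show less Ki-67, I'll write that they have shifted toward quiescence.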